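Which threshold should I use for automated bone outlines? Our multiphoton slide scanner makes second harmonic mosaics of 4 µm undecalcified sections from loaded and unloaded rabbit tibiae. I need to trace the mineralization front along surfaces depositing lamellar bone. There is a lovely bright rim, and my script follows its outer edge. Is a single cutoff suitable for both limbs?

**Best answer:** Take the front from a mineral image. Your rim is likely deep osteoid, which contains far fewer fibrils than mature bone but can give stronger second harmonic signal, possibly because mineral dims bone. Following its outer edge shifts the front outward by the rim's width, roughly 8 µm but variable.

Image each scanned section by backscattered electrons, then align the two mosaics on osteocyte lacunae. Avoid matching tissue edges, since osteoid may be invisible in backscatter. Provisionally classify the mineral-poor rim as deep osteoid. This pattern is not widely verified, so inspect overlays from both limbs.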